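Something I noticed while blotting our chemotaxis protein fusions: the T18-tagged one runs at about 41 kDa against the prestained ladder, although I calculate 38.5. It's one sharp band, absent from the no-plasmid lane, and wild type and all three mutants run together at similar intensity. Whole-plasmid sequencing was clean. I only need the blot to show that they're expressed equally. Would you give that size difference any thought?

No, that's well within normal error for SDS-PAGE. The difference is only about 6%, prestained markers are approximate, and proteins often migrate slightly off their calculated mass. With clean sequencing and one sharp, plasmid-dependent band, you can be confident that it's your fusion.

To support equal expression, just make sure you have:

1. A loading control, ideally a total protein stain such as Ponceau on the same membrane.
2. An unsaturated exposure, since saturation makes unequal bands look alike.
3. Samples from two or three independent cultures grown under your assay conditions.

Give the predicted mass in the legend, mark the ladder positions, and report that the mutants accumulate to levels similar to wild type.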